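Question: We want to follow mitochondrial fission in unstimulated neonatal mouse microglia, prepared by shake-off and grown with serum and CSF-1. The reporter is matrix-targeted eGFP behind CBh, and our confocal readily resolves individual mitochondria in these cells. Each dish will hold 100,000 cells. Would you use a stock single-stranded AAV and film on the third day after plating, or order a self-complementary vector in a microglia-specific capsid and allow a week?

Best answer: Resolution is the usual anxiety with fission, but your microscope already covers it. I'd focus on how the second plan stacks up fixes for difficulties known mainly from other circumstances. When a limitation varies with the reagent and the environment, treating it as universal leads to overbuilding. If the elaborate version then works, you never discover which parts were dispensable.

You have three such fixes: a special capsid for resistance, a special genome for slowness, and extra days for good measure. Besides the expense, you'd be describing resting mitochondria in cells that have had considerably longer to adapt to glass.

As it happens, serum-grown neonatal mouse microglia can be quite receptive to AAV-DJ, also sold as AAV2/DJ. A single-stranded CBh vector can produce low, homogeneous expression in one to two days while inflammatory markers stay at baseline. That is an observation from one lab with no established mechanism, and results elsewhere are inconsistent, so verify it before collecting data.

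Start with that vector. The day after plating, add 5 × 10^4 genomes per cell, which for you is 5 µL of a 10^12 genomes/mL stock, and include dishes at threefold lower and higher doses. Since you want unstimulated cells, compare Nos2, Ptgs2 and Il1b against untreated and LPS-treated dishes, remembering that this panel can miss interferon responses. Film two days after dosing, and settle on the smallest dose that lets you score fission reliably.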